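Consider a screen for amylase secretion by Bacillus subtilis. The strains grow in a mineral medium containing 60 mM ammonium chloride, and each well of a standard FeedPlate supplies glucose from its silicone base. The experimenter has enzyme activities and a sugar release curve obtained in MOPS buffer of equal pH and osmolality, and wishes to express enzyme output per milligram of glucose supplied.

That curve overstates the supply approximately twofold. Ammonium reduces the standard matrix's measurable output to about half, reaching a plateau near 20 mM. Reaction between ammonia and embedded glucose is a possible, unproven cause. Because a reformulated high-release silicone is almost insensitive to ammonium, pH and osmolality, no correction suits every plate. Always calibrate the chosen plate in the complete, uninoculated medium at culture temperature. Assay three wells per time point, correct for evaporation by weighing, and fit the linear region as glucose mass = rate × time + initial burst.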